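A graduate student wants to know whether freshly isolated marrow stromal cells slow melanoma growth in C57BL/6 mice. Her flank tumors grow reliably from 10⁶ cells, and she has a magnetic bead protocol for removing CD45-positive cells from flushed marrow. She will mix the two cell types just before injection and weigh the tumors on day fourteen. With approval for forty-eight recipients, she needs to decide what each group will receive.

Make 10⁵ stromal cells per 10⁶ melanoma cells the main test. The reason follows from what a tumor weight records.

Let W(r) be the mean final weight at r stromal cells per tumor cell. Suppression is then S(r) = 1 − W(r)/W(0). Testing only a generous dose assumes that S never falls as r rises, so that failure at the top rules out everything below.

However, CD45 depletion leaves a mixture of populations, and the balance records only their net effect. Nothing requires that effect to grow with dose. The populations might offset one another when plentiful, although this explanation is unproven. In practice, S can be substantial at 0.1, small at 1, and undetectable at 2. A null at 2 therefore cannot exclude suppression at 0.1, and it calls for fewer stromal cells.

She should assign twelve mice each to ratios of 0, 0.1, 1, and 2, holding tumor cells constant. Because findings differ between laboratories, she should check the curve's shape herself and repeat her best ratio with a new isolation.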